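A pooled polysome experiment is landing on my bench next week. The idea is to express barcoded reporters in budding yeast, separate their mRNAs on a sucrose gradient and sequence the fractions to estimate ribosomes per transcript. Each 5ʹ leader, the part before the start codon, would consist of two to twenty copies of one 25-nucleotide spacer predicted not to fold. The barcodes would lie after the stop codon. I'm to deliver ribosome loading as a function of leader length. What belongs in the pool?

Repeats would keep my cap end constant, but every added copy also adds whatever motifs the spacer contains. Motif dose and length would rise in lockstep, and deeper sequencing couldn't separate them.

I know that budding yeast reporters with predicted unstructured leaders lose about eightfold in translation over 50 to 500 nucleotides, yet only about half their output when the cap end is fixed and repressive cytosine-rich motifs are excluded. I can't assume those sizes for repeats on a gradient, but a repressive spacer would make distance look too expensive.

I'll therefore fix the first 50 nucleotides and the start codon context. I'll screen out those motifs and upstream start codons, especially where copies meet, then check folding in every full transcript and tally adenine-rich tracts.

The pool also needs an independently designed, nonrepeating, motif-free 500-nucleotide leader with the same ends. I'll compare it with the longest repeat for loading and, in separate cultures, protein per mRNA. If they agree, I'll vary shared composition biases before crediting length. If they disagree, I'll replace the spacer and repeat the comparison.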